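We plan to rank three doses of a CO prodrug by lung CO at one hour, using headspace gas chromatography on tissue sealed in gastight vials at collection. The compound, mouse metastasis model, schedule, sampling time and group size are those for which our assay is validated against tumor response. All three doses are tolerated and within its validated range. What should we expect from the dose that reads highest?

Escaping gas is the obvious concern, but prompt sealing covers that.

I did pause over your ranking treatments by a total. Whatever stays constant in a total can obscure the part that moves. In memory tasks, similarly, a few people who copy every demonstrated choice can look, once averaged in, like general forgetting. The lung's own CO probably explains why an effective prodrug dose can leave the reading apparently unchanged.

That misleads only if the addition is too faint for the reading to follow benefit. Your validation establishes that it does follow benefit under these very conditions. Expect the highest reading to go with the strongest response, within the assay's usual error, and rank the doses as planned.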